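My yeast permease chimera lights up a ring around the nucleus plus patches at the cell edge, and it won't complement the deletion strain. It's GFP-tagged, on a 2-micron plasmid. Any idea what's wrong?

Your chimera is almost certainly stuck in the ER. In yeast, the nuclear ring and peripheral patches are perinuclear and cortical ER, so too little permease reaches the surface to complement. I'd consider these causes, in order:

1. The chimera misfolds because a junction disrupts a helix or its packing. Move the junctions into conserved loop positions, preserving flanking charges, or swap a smaller segment.
2. Overexpression overwhelms folding or export, including chaperones such as Shr3 for amino acid permeases. Switch to a CEN plasmid with the native promoter.
3. The swap removed an export signal, or GFP obstructs it. Restore the native cytoplasmic tails, and try it untagged or tagged at the other end.

The quickest test is to put the wild-type permease in the same vector with the same tag. If it reaches the surface and complements, blame the chimera's design. If it also sticks, address dosage and the tag first. Meanwhile, look at your dimmest cells, since 2-micron copy number varies widely and rings even there argue against overload.

Try complementation at 23 to 25°C too, which sometimes rescues marginal folding, and use medium in which the parent permease normally stays at the surface. If nothing helps, build three or four alternative junctions by gap repair and select directly for growth.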